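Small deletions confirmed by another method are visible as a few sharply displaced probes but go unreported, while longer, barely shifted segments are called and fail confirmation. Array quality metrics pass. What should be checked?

Check the calling settings first, especially the score threshold, minimum probe count and minimum absolute log2 ratio. Segment scores reward length, so a long, tiny shift can outscore a real deletion covering three probes. Raising the threshold therefore loses small true calls while many artefacts survive.

Reanalyse with the filters off. If the confirmed deletions appear, a filter removed them. If they remain absent, increase segmentation sensitivity and check that smoothing or outlier removal isn't discarding those probes.

On Agilent CGH, try ADM-2 at threshold 6 with Fuzzy Zero off, two consecutive probes and an absolute mean log2 ratio above 0.3, with no minimum length in kilobases. Then require a third of the probes (two in a three-probe call) to reach -0.8 for losses or +0.5 for gains, which shallow artefacts seldom do. Inspect the profiles by eye, including uncalled genes of interest, and confirm candidates independently.

The shallow segments are probably genomic waves, which metrics based on noise between adjacent probes largely miss. See whether they track GC content or recur in unrelated samples. If so, apply GC correction and check centring. If they persist, repurify the DNA and repeat with a similarly extracted reference. Mosaicism, which these amplitude filters would hide, is worth considering only for an isolated shift on a flat baseline, and needs a sensitive test such as ddPCR or FISH.

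These cutoffs are starting points, so relax them if your true deletions are shallower. Tune the settings against your confirmed and refuted calls, keeping some aside as an independent check, then reanalyse all samples alike.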